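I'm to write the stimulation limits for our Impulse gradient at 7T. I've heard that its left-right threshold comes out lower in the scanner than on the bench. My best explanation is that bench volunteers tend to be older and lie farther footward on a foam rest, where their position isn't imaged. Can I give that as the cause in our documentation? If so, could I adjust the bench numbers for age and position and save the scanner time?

No on both counts. The drop is real, about 40% at 300 µs, and both age and footward placement raise thresholds. But it is unproven that they produce this gap, since the volunteer groups could simply differ in sensitivity. I can mention them only as possibilities, and I can't rely on adjusted bench numbers. I'll measure first sensation on x in the scanner, across our participants' ages, at our deepest position as verified on localizers. Those data will set the limit, and if it cramps our sequences, I'll move heads 2 cm footward for roughly 40 mT/m extra.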